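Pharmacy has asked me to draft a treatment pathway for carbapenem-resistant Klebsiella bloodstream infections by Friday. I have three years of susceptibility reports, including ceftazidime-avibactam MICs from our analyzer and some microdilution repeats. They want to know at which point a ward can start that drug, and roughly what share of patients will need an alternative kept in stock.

The natural draft says to start when the MIC is ≤8/4 mg/L and stock alternatives for everyone else. But that could send patients with metallo-β-lactamase (MBL) producers down the wrong branch. Avibactam does not inhibit these enzymes, yet some active producers test susceptible, apparently because standard media are short of zinc. Our microdilution repeats share that weakness.

I will therefore put PCR or lateral flow for NDM, VIM and IMP before the first dose, and keep that rule if we add other species. A positive means flagging the susceptible result as unreliable and calling the treating team. Whether such patients would respond is unsettled, since infected tissue can also lack zinc.

For the stock estimate, I cannot borrow a correction, because anywhere from none to about a quarter of carriers may look susceptible. I will run PCR on our stored carbapenem-resistant isolates regardless of MIC, then add the susceptible carriers to the resistant count.

Some carriers may have a broken gene, so I will request EDTA-modified carbapenem inactivation before offering pharmacy zinc as the explanation.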